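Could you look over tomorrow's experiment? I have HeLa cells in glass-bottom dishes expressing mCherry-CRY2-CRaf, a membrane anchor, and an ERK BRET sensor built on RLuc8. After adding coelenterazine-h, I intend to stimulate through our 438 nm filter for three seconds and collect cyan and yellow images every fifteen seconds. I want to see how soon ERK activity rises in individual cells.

Each ratio image divides acceptor emission by RLuc8's own cyan glow. Light near 440 nm reversibly dims that glow with coelenterazine-h, so your stimulus could imitate ERK activation for up to two minutes.

Stimulate instead with one narrowband 490 nm pulse lasting 100 ms, which still activates CRY2. Begin around 55 µW/cm² and adjust to the lowest dose that reliably brings mCherry to the membrane. This setting is not a proven optimum, so verify that identically pulsed cells with sensor and substrate, but no CRY2, show a flat ratio.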